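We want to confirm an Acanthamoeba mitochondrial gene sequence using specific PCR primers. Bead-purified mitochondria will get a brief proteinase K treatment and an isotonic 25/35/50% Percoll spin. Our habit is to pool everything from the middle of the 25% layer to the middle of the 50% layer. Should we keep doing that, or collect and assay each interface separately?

Digesting a surface before sorting by density can move a band, because light material may come loose. These mitochondria do descend, intact, from 25%/35% to 35%/50% after proteinase K, probably on losing membranes from other organelles. That costs you the sample only if it moves outside the region you collect.

Your pool spans both interfaces, so it contains the template either way. Banding position can't change the sequence, and stray membranes won't matter to specific primers. Keep pooling. Dilute with about six volumes of isotonic buffer, pellet at 15,000 g for 10 minutes, and extract the DNA as you normally would.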